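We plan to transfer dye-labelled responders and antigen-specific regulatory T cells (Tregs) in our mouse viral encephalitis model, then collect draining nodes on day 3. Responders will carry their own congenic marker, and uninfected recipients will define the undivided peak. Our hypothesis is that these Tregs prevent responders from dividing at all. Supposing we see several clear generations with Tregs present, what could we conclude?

Many would worry about dim host cells posing as divided responders, but your marker excludes them. A single sample from an organ with an exit also invites caution, since its contents depend on departures as well as production. In microglia, cytosolic cytochrome c can misrank mitochondrial leakage, probably because cell lines export it unequally.

Tregs do appear to keep divided responders in the node, which can make suppressed cells look more proliferative than controls. Measuring the degree of suppression therefore takes consecutive harvests of node, spleen and brain.

That bias matters when you compare amounts, however, and you are asking whether division happens at all. Retention cannot turn an undivided cell into a divided one. Go ahead with the day 3 harvest, gating on live, marked responders. Several generations would show that these Tregs do not completely prevent division.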